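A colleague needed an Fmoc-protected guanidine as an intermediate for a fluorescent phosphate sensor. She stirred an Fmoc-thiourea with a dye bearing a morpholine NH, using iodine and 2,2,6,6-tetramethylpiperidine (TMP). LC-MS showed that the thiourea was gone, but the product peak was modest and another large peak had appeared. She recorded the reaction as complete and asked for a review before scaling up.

Such traces arise when the thiourea becomes a carbodiimide and two amines compete for it. TMP is bulky, but it is still a secondary amine and competes with a morpholine NH. Check the extra peak for its adduct, at a neutral mass of thiourea + 107.16 Da. Using less TMP leaves the competitor present, so replace it with N-ethylmorpholine, which cannot form a stable adduct. A large excess improves the yield and spares Fmoc. This dye is untested, so compare 5, 10 and 20 equivalents in dichloromethane before scaling up.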